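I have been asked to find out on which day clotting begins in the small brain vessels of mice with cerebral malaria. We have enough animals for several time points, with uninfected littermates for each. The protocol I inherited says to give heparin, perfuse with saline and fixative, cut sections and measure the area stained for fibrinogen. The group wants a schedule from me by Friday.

What would the very first clot look like? It would be small, drifting or loosely attached, and short-lived. Heparin would suppress its formation, and the flush would probably carry it away. My sections would then date stable deposition, possibly days after onset. Perfused controls cannot show me what was lost.

So I need a readout without perfusion, and I will drop the heparin. I will inject 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before imaging, and label plasma with 2% Evans blue (4 mL/kg intraperitoneally). Through thinned skull, I will take two-photon stacks at four to six sites and record for 15–45 minutes, in infected and uninfected mice alike. Bright moving aggregates and stationary occlusions get separate counts, summarised per mouse.

Afterwards I will perfuse and stain those same brains. Washout has not been tested directly, so I want to see whether coagula visible in life are missing from sections. I will report one date for first coagula and another for perfusion-resistant deposits. If my first day is already positive, I must sample earlier.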